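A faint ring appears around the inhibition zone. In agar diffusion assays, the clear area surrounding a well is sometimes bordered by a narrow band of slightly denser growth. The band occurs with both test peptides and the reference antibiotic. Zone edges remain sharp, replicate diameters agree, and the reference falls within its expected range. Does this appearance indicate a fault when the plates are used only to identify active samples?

No, this is a common and harmless appearance, and your plates are fine for identifying active samples. The usual explanation is that cells just outside the zone get extra nutrients diffusing from the cleared area, where nothing is consuming them. Sharp edges, agreeing replicates and a reference within range all show that the assay is working.

Measure the clear zone to the inner edge of the band, do so consistently, and carry on.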